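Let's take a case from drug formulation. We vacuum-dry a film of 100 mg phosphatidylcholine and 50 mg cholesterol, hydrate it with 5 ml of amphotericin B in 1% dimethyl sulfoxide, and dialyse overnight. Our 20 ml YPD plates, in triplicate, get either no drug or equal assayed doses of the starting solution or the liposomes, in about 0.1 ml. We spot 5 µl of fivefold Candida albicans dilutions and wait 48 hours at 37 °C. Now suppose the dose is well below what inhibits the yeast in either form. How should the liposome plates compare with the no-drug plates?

Three things besides the drug could travel from the preparation to the agar. Any solvent used to cast the film is largely removed under vacuum. Dimethyl sulfoxide enters at 1%, and most leaves during dialysis. Even if all of it remained, 0.1 ml in 20 ml would give 0.005%, hundreds of times below the percent levels that slow Candida.

The lipid stays in the dialysis bag and does reach the plate. At 150 mg in 5 ml, each dose carries about 3 mg, giving roughly 0.10 mg/ml phosphatidylcholine and 0.05 mg/ml cholesterol. Neither is antifungal at these levels. Yeast phospholipases may release some fatty acid, but too little to matter as an inhibitor or as food beside the 20 mg/ml glucose in YPD.

Some amphotericin B may be lost during dialysis, but dosing by assay accounts for that. The remainder either stays in the bilayers or passes into the agar and cells. Even complete release would only match the free dose, which is well below the inhibitory level.

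The liposome plates should therefore look like the no-drug plates at 48 hours, with growth to the same final fivefold dilution and similar spot density and colony size.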